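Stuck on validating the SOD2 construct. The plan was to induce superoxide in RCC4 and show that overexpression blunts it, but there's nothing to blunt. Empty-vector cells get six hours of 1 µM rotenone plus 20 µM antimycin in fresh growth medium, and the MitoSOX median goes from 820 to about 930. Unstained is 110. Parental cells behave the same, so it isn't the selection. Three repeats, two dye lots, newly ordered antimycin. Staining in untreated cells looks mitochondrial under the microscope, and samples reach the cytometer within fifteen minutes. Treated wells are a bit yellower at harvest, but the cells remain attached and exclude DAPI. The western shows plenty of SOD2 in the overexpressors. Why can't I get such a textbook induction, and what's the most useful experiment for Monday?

My best bet is the glucose in your medium. RCC4 cells lack VHL and are highly glycolytic, and the yellower medium suggests the drugs are active and driving glycolysis further. Such cells may barely respond to hours of rotenone plus antimycin unless you also remove glucose, probably because it supplies ATP and NADPH for antioxidant defenses. This doesn't hold in every lab, so check it directly.

On Monday, rinse empty-vector cells twice with warm PBS and give vehicle or your combination, each with and without glucose, using dialyzed serum and normal glutamine and cystine. Stain at four and six hours in glucose-free buffer (standard HBSS contains glucose). Gate on DAPI-negative cells, shortening treatment if starvation kills them. If the median shifts clearly, test your SOD2 cells that way.

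Otherwise, consider these causes:

1. Prolonged blockade can depolarize mitochondria, reducing MitoSOX uptake. Check separate wells with 20 nM TMRM. Try loading 1 µM MitoSOX for 20 minutes at 37°C, washing, then treating for 30 to 60 minutes.
2. Rotenone cuts the electron supply that antimycin needs to generate superoxide at complex III. Try 1 µM rotenone and 1 or 10 µM antimycin separately.
3. Constitutive HIF suppresses respiration and may leave little electron flow to divert. Compare VHL-restored RCC4 or a well-respiring line such as A549.

Your fallback is MitoParaquat, titrated from about 1 to 10 µM. Like rotenone, it generates superoxide in the matrix, where SOD2 sits, whereas antimycin releases some outside its reach. Also run an in-gel SOD activity assay, which validates the construct without any induction and catches protein lacking manganese.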